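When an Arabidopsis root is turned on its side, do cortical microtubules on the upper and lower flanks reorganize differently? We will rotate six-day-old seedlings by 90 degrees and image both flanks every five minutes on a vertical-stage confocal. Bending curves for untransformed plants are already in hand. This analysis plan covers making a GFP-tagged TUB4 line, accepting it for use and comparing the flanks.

The usual first choice would be unaltered TUB4 under its own promoter, followed by more screening or a 35S version if roots looked poor. However, that fusion forms filaments in shoots and stays cytosolic in roots in line after line, while 35S expression impairs growth and survival.

**Construct.** We will use TUB4 carrying alanine in place of Thr166, with tubulin's starting methionine as residue 1. This substitution is what delivers clear root arrays. The full-length cDNA will follow GFP, driven by about 1.5 kb of native upstream sequence.

**Acceptance.** Among some ten independent lines, we will retain those whose root epidermis shows well-defined filaments, little background and agreement with tubulin immunostaining. Evidence for normal growth is qualitative, so elongation, skewing, cell-file twisting and bending must also match untransformed seedlings.

**Comparison.** At each time point we will record filament angles and density, defined as crossings divided by the length of a line across the cell. Flanks will be paired within roots. Any claim about shrinkage or catastrophe will require an independent marker.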